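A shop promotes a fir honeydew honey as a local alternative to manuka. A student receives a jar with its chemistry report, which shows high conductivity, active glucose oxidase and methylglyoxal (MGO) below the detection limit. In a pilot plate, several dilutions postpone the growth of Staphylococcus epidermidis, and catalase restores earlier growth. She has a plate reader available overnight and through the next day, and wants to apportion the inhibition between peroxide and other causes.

Use straightforward subtraction, and credit the delay that catalase removes to peroxide.

**Question 1. Why is that reading justified for this jar?**

Subtraction becomes doubtful when a honey contains substantial MGO, as manuka does. Catalase can weaken inhibition by MGO alone, so some non-peroxide activity may be counted as peroxide. Detecting this requires artificial honey with matched MGO, tested with and without catalase. Here the report puts MGO below detection. There is no appreciable MGO delay for the enzyme to shorten, and an MGO series is unnecessary.

**Question 2. How should she collect the data?**

She should prepare honey at 1–32% w/v in replicate, with and without catalase, adding intermediate doses where delays are measurable. She needs untreated, catalase-only and sugar-only controls, plus uninoculated blanks. The catalase dose should be the least that clears a peroxide spike in the honey.

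She then inoculates about 1,000 cells/mL and records optical density for 24 hours. A final reading alone could miss cultures that start late and catch up, while a short run could mistake them for fully inhibited ones. After subtracting blanks, she interpolates the time at which each well reaches 10% of the untreated maximum. Wells that never reach it are reported as over 24 hours and excluded from the arithmetic.

**Question 3. What should she calculate and report?**

Each delay, D, is the well's crossing time minus that of broth with the same catalase treatment. At each concentration with a measurable delay, she calculates:

Peroxide share = [D(honey) − D(honey + catalase)]/D(honey).

She reports this with replicate error, as an approximation that assumes delays add. The remainder is non-peroxide activity, which can include the effects of sugar and acidity. Measuring peroxide in diluted honey provides an independent check. If the full run gives mostly all-or-nothing growth, she should compare minimum inhibitory concentrations with and without catalase instead.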